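A small upward bump appears in the current across airway cultures just after S0859 is added. The drug should lower that current by cutting bicarbonate uptake, but it probably opens chloride channels too, so early inhibition is understated. Any blocker with a second, contrary action could mislead in this way.

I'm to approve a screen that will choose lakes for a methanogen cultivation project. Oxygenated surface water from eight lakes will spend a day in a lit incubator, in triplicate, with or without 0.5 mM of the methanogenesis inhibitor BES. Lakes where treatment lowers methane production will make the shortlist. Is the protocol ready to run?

Selection depends entirely on a signal dropping under one drug, and such drops disappear when something else is pushed upward. Our methanogens match the inhibited uptake, while other methane producers could supply the bump. We might discard the very lakes we want.

In water like ours, BES itself can stimulate methane production, sometimes many-fold and without detectable methanogen activity, possibly via photosynthetic bacteria. A lake showing no decrease could still contain methanogens that were properly inhibited. Unlike the bump, the stimulation has no known early window that I can exclude, and it varies too much for a fixed correction.

I'll send the protocol back. We should measure genes and transcripts of the methanogen marker mcrA in untreated bottles before and after incubation, repeat on another date, and shortlist on that evidence. No lake should be rejected on its BES response alone.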